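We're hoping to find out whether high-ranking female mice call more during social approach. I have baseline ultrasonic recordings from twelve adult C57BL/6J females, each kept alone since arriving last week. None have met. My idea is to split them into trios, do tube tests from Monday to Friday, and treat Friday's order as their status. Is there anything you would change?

I would not trust Friday's order yet. Among singly housed male strangers, tube contests alone tend to leave ranks unsettled for a week, whereas stable orders follow encounters in home cages. Labs disagree even about males, and females need their own validation, so treat this as a pilot.

Make trios from different litters, within two weeks of age and roughly two grams, and continue single housing. In half the trios, have every female host each partner once for 30 to 60 minutes under dim red light, giving six sessions per trio. Give the others only tube contests over the same period, so that you can judge what practice alone does.

For each session, total the seconds spent fleeing, avoiding, curled up or fending upright. Compute A/(A+B), where A is one female's total and B is her opponent's. In males, a higher value points to lower rank, while aggression and weight within matched groups are uninformative.

Next, give all trios seven or more days of two daily round robins, the second in reverse order. Compare repeat wins with the chance rate of one half, and relate calling to status only where ranks persist for four round robins.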